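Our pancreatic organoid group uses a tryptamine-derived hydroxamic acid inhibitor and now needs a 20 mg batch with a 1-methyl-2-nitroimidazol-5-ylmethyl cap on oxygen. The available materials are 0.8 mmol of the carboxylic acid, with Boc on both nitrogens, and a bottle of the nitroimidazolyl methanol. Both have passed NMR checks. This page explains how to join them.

1. Skip the N-hydroxyphthalimide route, because the alkoxyamine it delivers decomposes.
2. Make the protected hydroxamic acid instead, since it alkylates well on oxygen.
3. Prepare the cap's chloride with care, as it is a potent alkylator.
4. Form the anion with sodium hydride in dry DMF (−5 °C, 20 minutes), then add the chloride (room temperature, 18 hours). Runaway risk rules out heating or large batches.
5. Test a portion before committing the rest, because the anticipated 70–85% may not transfer between scaffolds. Confirm O-attachment by carbon NMR before deprotecting.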